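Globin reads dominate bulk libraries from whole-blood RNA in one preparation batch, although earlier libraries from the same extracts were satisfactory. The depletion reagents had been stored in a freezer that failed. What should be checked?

Check the depletion reagents first, since damage during the freezer failure is much the likeliest cause. The earlier libraries show that the extracts were usable, and globin normally dominates whole-blood RNA when depletion fails. Confirm that the good libraries were made before the failure or with different reagents, and check the batch record for an omitted step, excess RNA input or a changed hybridisation programme.

The quickest direct test is to split one or two extracts three ways, using the suspect reagents, fresh reagents and no depletion. Measure HBA and HBB against a reference transcript by RT-qPCR. Working depletion should delay the globin signal by several cycles. If only the fresh reagents do that, discard the old kit, as enzymes such as RNase H tolerate warming poorly. If neither does, check the thermocycler, the species the probes target and any bead handling. Streptavidin capture beads, if your kit uses them, generally need refrigeration and may have been damaged if frozen during the rescue.

Before remaking libraries, run the extracts on a TapeStation or Bioanalyzer, particularly if they shared that freezer. Look at the rRNA fraction in the failed batch too, because a rise alongside globin supports general failure of a combined depletion kit. Any reverse transcriptase, ligase or polymerase stored there should be tested on control RNA or replaced.

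If enough RNA remains, remake the affected libraries with fresh reagents and include one previously successful sample as a control. If it doesn't, remove globin reads before normalisation and see how much usable depth remains. Roughly 20 million non-globin reads usually serves for gene-level comparisons, so a library with 70% globin needs about 65 to 70 million in total. Deeper sequencing only helps while duplication among non-globin reads remains reasonable, and any rescued libraries should be modelled as a separate batch.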